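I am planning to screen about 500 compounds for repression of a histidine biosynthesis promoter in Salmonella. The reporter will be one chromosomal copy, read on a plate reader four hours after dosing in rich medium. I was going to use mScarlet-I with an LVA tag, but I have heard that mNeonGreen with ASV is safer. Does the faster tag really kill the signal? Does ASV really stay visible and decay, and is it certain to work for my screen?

Yes, in at least one Salmonella strain, LVA and AAV leave single-copy reporters undetectable by plate reader, including mScarlet-I behind a strong promoter, although they work on plasmids. That would leave you no signal to repress. And yes, mNeonGreen-ASV stays visible in that setting. Expect it to keep a bit over half the untagged brightness and to halve within about an hour once translation stops. ASV clears mScarlet-I more slowly, so switch proteins too.

Your promoter and locus still need a test, particularly as results are mixed between labs.

1. Integrate untagged, ASV and AAV mNeonGreen fusions at your chosen site.
2. Read three independent cultures of each in screening medium beside nonfluorescent cells, checking first that the untagged fusion is clearly visible.
3. Add 10 µg/ml chloramphenicol and 50 µg/ml spectinomycin, and measure fluorescence and OD600 every 10 minutes for three hours. Judge decay by the tagged-to-untagged ratio.

If AAV is bright enough, either tag with suitable decay will do, and if both fail, use a plasmid. Otherwise, screen with ASV once it shows a clear fall within your dosing window.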